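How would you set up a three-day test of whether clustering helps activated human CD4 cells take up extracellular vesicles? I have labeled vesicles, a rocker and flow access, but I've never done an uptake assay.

I'd activate with CD3/CD28 for 48 hours, then measure uptake on day three. Remove any beads and replate in identical plates at one million cells per mL in vesicle-depleted medium with IL-2.

Compare static and rocked wells, each with blocking anti-CD18 or isotype control (10 µg/mL, added 30 minutes before vesicles). Blockade matters because rocking also changes vesicle delivery. Prolonged rocking can also lower CD25 and ICAM-1 despite IL-2, so reduced uptake could reflect weaker activation. This varies between systems, so check both markers' intensities at replating and harvest. Photograph the wells to confirm dispersal, and use three donors if possible.

Add vesicles for two to four hours, choosing a nonsaturating dose from a quick titration. Include no-vesicle, 4°C and identically processed dye-only controls, since dye aggregates mimic uptake.

Wash cold, dissociate with EDTA and measure median fluorescence in live singlets. Lower signal with blockade in static wells, but little effect in dispersed ones, supports clustering. Confirm internalization by microscopy, because flow also counts surface-bound vesicles.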